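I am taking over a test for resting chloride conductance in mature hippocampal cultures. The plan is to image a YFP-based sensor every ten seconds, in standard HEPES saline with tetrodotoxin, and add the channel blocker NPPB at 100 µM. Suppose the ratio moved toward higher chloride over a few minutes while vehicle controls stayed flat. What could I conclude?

The design assumes that one drug changes one thing. If it also alters something upstream of the readout, I will see both effects under a single name. The Notch inhibitor DAPT is like this: by an unknown mechanism it also weakens calcium entry triggered through the Piezo1 channel, so Notch can get too much credit for the responses lost.

Upstream of every passive chloride flux lies membrane potential. NPPB depolarizes these cells by around 10 mV, enough to lift equilibrium chloride by half, and that probably drives entry through the pathways it spares. Writing the shift off as acid quenching of YFP could erase real accumulation.

So the blocker might truly have raised chloride, though the evidence for this is thin and I would need my own. I would repeat the application in 8 mM external chloride, with gluconate making up the rest. Influx should disappear there, and a surviving shift would send me to a pH indicator. I would also measure the depolarization in current clamp, using gramicidin patches to check that the voltage lies positive to chloride's reversal potential.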